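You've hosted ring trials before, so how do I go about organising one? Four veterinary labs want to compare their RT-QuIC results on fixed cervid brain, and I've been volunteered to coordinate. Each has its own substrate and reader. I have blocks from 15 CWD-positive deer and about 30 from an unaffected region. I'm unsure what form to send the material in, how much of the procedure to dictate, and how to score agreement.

I haven't hosted one myself, but I'd send blinded, dry paraffin scrolls and let each lab use its own method, which shows whether they would reach the same diagnosis. Add one shared positive homogenate and a negative, both as tenfold dilution series, to separate extraction differences from assay differences.

A workable panel is all 15 positives, including weak ones, all 30 negatives, since a few can miss sporadic reactions, and a few hidden duplicates. Supply two or three 10 µm scrolls per tube, dealing consecutive sections around the labs, and keep a spare set. Cut negatives first, trim each block with a new blade and sample it with another to avoid carryover, and confirm by IHC that the flanking sections of positives still stain. Code each lab's set differently, and check CWD shipping permits early.

Dictate only four wells per sample, the shared controls, a deadline and a reporting sheet. Each lab should declare its dilution relative to tissue (a 10% homogenate is 10⁻¹), threshold, cutoff time and calling rule beforehand, and return raw curves. A small practice panel will catch misunderstandings cheaply.

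Score each lab's sensitivity and specificity with exact confidence intervals, then pairwise percentage agreement and Fleiss' kappa. Compare dilution endpoints too, but not raw fluorescence, which depends on the reader. Even 15 out of 15 has a lower confidence limit near 78%, so small differences won't rank the labs. If one stands apart, rerun the discordant samples with a common substrate. For false positives, also send clean recuts and check the dilution, since fixed negative brain can react at 10⁻² to 10⁻³ in some labs.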